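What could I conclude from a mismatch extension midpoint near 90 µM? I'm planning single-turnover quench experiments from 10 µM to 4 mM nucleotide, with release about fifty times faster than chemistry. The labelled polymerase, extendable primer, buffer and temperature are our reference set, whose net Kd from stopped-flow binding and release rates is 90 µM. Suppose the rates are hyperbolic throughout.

Best answer: Turning a rate curve into an affinity assumes that rate tracks occupancy. Any further effect of concentration gets buried in the midpoint, even when the fit looks good. In mismatch extension this can push it severalfold above the net Kd, possibly through stimulation by a second nucleotide.

For that to mislead you, rate and binding must saturate at different concentrations. You have an independent binding constant for the same primer and conditions, and your midpoint would match it.

Take the standard reading: binding equilibrates before chemistry, and the midpoint estimates the net Kd. Keep the simple model and report both values with their uncertainties.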